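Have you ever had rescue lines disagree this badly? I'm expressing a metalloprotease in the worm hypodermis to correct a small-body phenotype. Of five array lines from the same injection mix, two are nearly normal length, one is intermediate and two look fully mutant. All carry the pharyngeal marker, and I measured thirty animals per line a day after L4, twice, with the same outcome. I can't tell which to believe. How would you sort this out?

Believe the two rescuing lines, provisionally. This much disagreement is common, because each array assembles independently with its own copy number and structure. A glowing pharynx doesn't guarantee hypodermal expression, and your repeat measurements make noise unlikely.

I would consider three causes, in this order.

1. The failing lines express too little, because their arrays carry few intact copies or are silenced. New lines at two or three times the construct concentration should help with the first, and complex arrays with about 100 ng/µl digested genomic DNA with the second.

2. Those arrays are more mosaic. The hyp7 syncytium buffers this somewhat, but suspect it if transmission is low and a few animals reach normal length. Choose lines transmitting at roughly 50% or better.

3. They express too much. Excess protease can disturb the cuticle and shorten worms, mimicking failed rescue. Look for dumpy, rolling or badly moulted animals, and reinject at 1 to 5 ng/µl if you find them.

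Start by plotting the individual lengths you already have. A uniform shift in the intermediate line suggests dose, while two clusters suggest mosaicism. Then measure marker-positive and marker-negative siblings from each line, blind and alongside wild type. If the negatives from your best lines are small, rescue depends on the array. If they are long, genotype the strain before going further.

To separate too little from too much, run transgene-specific RT-qPCR on picked, marker-positive L4s, with DNase treatment and a no-RT control because array DNA amplifies readily. Crossing a failing array into wild type also helps, since shortening there points to toxicity.

If it stays ambiguous, make a single-copy insertion by MosSCI or CRISPR. Add SL2::GFP to any new construct so you can see expression without tagging the protease, and build a catalytically dead version alongside to test whether rescue needs activity. When you write up, report all five lines separately, as three of five showing full or partial rescue.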